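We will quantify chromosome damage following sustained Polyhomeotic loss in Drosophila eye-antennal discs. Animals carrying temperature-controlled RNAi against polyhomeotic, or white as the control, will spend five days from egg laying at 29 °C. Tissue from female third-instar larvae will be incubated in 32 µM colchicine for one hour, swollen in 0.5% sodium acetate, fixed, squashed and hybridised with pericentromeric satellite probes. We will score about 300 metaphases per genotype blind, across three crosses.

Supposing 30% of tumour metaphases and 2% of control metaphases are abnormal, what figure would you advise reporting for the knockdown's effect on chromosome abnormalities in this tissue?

I start from the fact that this squash method was developed largely on larval brains. It needs dividing cells, ready access for colchicine and hypotonic solution, and chromosomes that can be told apart. Eye-antennal discs are small, mitotically active and mostly diploid, the tumours proliferate too, and the satellite probes help identify chromosomes. The material seems to have what the method needs.

Could the preparation create the difference? An hour of colchicine collects cells in mitosis but is too short for them to slip out, replicate and return as polyploid metaphases. Squashing can scatter chromosomes, but the controls put artefacts and spontaneous abnormalities together at only 2%. Tumour spreads would have to be enormously more fragile to reach 30%, and squashing would not create true rearrangements.

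I also wonder about using only females. Sex could alter the size of the effect, but both genotypes are female, so it cannot explain the contrast. Having two X chromosomes also makes scoring consistent. I see no particular reason for males to behave very differently, and stating the sex is enough.

Then there is the denominator. Cells that die or arrest before mitosis are never scored, so the figure describes cells reaching metaphase. Abnormal cells may also share an ancestor, so it measures prevalence and cannot give a rate of new damage per division. Neither point undermines the comparison.

I would report an increase of 28 percentage points in abnormal metaphases, from 2% to 30%, in female third-instar eye-antennal discs after sustained knockdown. A rough 95% interval is 23 to 33 points, and somewhat wider once clustering by larva and cross is allowed for. The fifteenfold ratio can accompany it, but I would lead with the difference, because the ratio rests on only about six abnormal control cells.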